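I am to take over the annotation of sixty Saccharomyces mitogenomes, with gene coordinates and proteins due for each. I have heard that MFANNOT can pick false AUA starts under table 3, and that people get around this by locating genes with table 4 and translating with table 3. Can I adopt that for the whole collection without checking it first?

I should check before committing sixty genomes. Table 3 can indeed produce AUA starts and misplaced 5′ ends, and that workaround is the first to try. But some bad ends may be start or intron miscalls common to both settings.

I'll run a few genomes and the curated S. cerevisiae reference both ways, comparing unedited starts with curated homologs. Translation needs no trial, since Saccharomyces uses table 3. If table 4 brings back the conserved AUGs, I'll use its coordinates throughout, repair leftover truncations and extensions, and translate with table 3.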